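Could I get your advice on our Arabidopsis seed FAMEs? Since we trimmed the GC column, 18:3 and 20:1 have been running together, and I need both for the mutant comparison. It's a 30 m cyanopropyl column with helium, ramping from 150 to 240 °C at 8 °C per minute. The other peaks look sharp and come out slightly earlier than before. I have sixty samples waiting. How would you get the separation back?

I would first correct the column length in the method, then adjust the oven programme. Trimming makes peaks elute earlier and slightly cooler, and on cyanopropyl phases the position of 18:3 relative to 20:1 is quite sensitive to temperature. With sharp peaks elsewhere, the column is probably fine.

Use one wild-type sample and a standard containing both FAMEs, and work through these in order:

- Enter the true length, or calibrate it from an unretained peak, because the instrument will otherwise deliver more flow than it reports. Restore your previous helium velocity, or start at about 30 cm per second, which is roughly 1 ml per minute for a 0.25 mm column.

- If they still overlap, ramp from 150 to 200 °C at 3 °C per minute, then quickly to 240 °C and hold until 22:1 and the C24 peaks are out. This adds about ten minutes per run.

- If that is no better, compare isothermal runs at 170 and 190 °C, each followed by a ramp to clear the column. Higher temperatures move 18:3 later relative to 20:1, so the best direction depends on your phase, and a slower ramp can even bring them closer. Build a hold at the better temperature into your method.

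- If they are nearly resolved, dilute the sample or double the split ratio, since both are large peaks in Arabidopsis seed and broaden with overloading.

Confirm the identities after any change, because the pair can swap order, and check that neither has landed on 20:0. Linseed FAMEs make a handy 18:3 marker. Aim for a resolution of at least 1.5, then run all sixty on that method, with a wild-type check every ten or so injections. Meanwhile, keep them tightly capped at -20 °C, ideally under nitrogen.

If half a day of trials fails, borrow a wax column, on which 18:3 elutes well ahead of 20:1.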